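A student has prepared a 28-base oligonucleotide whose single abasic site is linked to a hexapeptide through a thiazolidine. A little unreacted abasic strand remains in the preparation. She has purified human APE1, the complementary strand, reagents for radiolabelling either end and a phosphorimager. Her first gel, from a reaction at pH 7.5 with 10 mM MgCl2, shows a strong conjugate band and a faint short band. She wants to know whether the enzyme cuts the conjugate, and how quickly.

Start with what feeds each band. A 5′-labelled product can come from adduct incision, contaminating abasic DNA or adduct that first reverted. Exonuclease pausing can mimic it too. The informative quantity is therefore f, the adduct signal divided by the lane total.

Within one kinetic phase, df/dt = −kf, where k includes incision and background loss. Integration gives ln(f/f0) = −kt, and the half-life is 0.693/k. Incision contributes only if the buffer allows it. At 10 mM magnesium, even micromolar APE1 contributes almost nothing, whereas nucleotide incision conditions permit slow cutting. The procedure follows from this.

1. Limit reversion, which is faster in duplexes, by annealing just before use. Combine 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction for ten minutes at 4°C.

2. Compare 20 mM HEPES-NaOH pH 7.5 plus 10 mM MgCl2 with 30 mM HEPES-NaOH pH 6.8 plus 0.1 mM MgCl2. Give both 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Magnesium matters more than pH, so account for EDTA in the stocks.

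3. Titrate APE1 from 0.1 to about 600 nM at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. A step after binding appears to cap k near 10–20 nM enzyme. Past the plateau, add time.

4. Resolve the samples by 20% urea-PAGE and fit ln(f/f0), treating any faster early phase separately. Expect a half-life of roughly 15–20 minutes in low magnesium, although that guide comes from one peptide and sequence.

5. Measure background loss without enzyme, and with APE1 when 10 mM EDTA replaces magnesium. Include abasic and lesion-free duplexes.

6. Repeat with a 3′ label. APE1 cuts on the 5′ side of the lesion, so direct incision leaves the peptide on the downstream fragment, which runs more slowly than the plain abasic product.

Call the conjugate a substrate if its loss exceeds background and that fragment appears. Call it resistant only if both buffers fail with excess enzyme and long incubation while the abasic control is cut. State the buffer either way.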